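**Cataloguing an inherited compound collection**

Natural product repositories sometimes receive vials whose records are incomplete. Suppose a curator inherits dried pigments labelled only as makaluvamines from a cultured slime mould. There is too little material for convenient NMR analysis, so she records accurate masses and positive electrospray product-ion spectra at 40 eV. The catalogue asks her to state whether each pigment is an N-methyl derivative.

Most analysts would first search for loss of •CH₃ or CH₄. Yet pyrroloiminoquinones lacking methyl groups give both losses, apparently by rearranging their core. Instead, establish the class and require an additional CH₂ (14.0157 Da) in both the precursor formula and the core-containing fragments, or a match to an N-methyl reference spectrum. In makaluvamines, the core ion shifts from m/z 188.0818 to 202.0975. Catalogue such pigments as putative N-methyl derivatives, since the carbon could lie elsewhere, and leave those supported only by methyl loss unassigned. Experience with this rule is limited, so verify it with methyl-free and N-methyl standards.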